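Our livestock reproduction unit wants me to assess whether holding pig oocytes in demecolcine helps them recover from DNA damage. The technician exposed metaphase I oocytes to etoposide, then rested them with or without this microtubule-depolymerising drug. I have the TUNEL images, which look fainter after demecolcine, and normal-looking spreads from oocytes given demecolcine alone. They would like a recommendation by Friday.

Fainter staining might mean hidden breaks. In mouse oocytes, damage plus recovery in nocodazole disorganises bivalents, and TUNEL falls although damage persists. Both insults are needed, so our demecolcine-only spreads settle nothing.

I can't assume that this carries over to pigs or another drug, so I'll test it. I'll compare bivalent shape between the recovered groups and request comets on undamaged, freshly damaged and recovered oocytes from each arm. Distorted bivalents with lingering tails would point to under-detection. I'll recommend the treatment only if comets confirm the benefit.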